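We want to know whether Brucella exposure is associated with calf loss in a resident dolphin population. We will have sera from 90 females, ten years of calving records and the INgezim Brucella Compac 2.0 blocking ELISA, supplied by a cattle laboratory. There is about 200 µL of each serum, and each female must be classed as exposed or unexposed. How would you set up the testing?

Start from the fact that your test was tuned on one kind of animal and will be reading another, and that it works by subtraction. When the evidence for a target is a drop in signal, anything in the sample that gets in the reagent's way imitates that target. Diluting weakens the imitation, but eventually weakens the real response too, so the useful range has to be found for each kind of sample.

Concentrated dolphin serum probably obstructs this kit's antibody through nonspecific or cross-reactive binding. If you copied a livestock method, some unexposed females would land in your exposed group. Provided those errors were unrelated to calving, the groups would look more alike than they are, and you could overlook a real association.

Where the useful range lies is a matter of experience with this kit. Livestock dilutions misclassify brucellosis-free dolphins, almost one in four at 1:5 and around one in fifteen at 1:10. By 1:40, infected animals begin to slip through. A final dilution of 1:20 seems to avoid both errors, though it rests on few confirmed cases and may miss weak responses, so call it provisional in your paper.

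Put 5 µL serum and 95 µL diluent in each of two wells. Calculate inhibition as 100 × (1 − sample optical density / negative control optical density), and classify each female at the usual 40% cut-off.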